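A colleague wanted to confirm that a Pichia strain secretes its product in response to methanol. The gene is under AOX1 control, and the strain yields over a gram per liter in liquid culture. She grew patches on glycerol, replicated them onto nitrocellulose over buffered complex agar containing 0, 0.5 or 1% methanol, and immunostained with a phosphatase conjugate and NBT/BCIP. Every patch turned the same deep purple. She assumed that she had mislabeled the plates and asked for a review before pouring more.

The usual approach treats the plate without methanol as the negative control, but a strong secretor can stain as darkly there as at 1%. Her labels may well be correct. Leaving glycerol probably derepresses AOX1 partly, the membrane collects protein for hours, and the amplified stain saturates, so a small share of full output looks maximal. Adding lower doses cannot restore contrast when zero is already dark. The evidence is limited and visual, the mechanism is untested, and methanol vapor may contribute, so she should check as follows.

1. Replicate her strain, a known strong secretor and an empty-vector strain across 0–1% methanol, with close spacing between 0.01 and 0.3%. Incubate the methanol-free plates separately to exclude vapor.
2. Wash off the cells before immunostaining, since their phosphatases also convert NBT/BCIP.
3. Develop all membranes for one antigen equally, and time any other antigen separately. Color can appear within 30 seconds.
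4. Read the empty-vector strain as the negative control, which is the most important change. Expect strong secretors to be dark throughout. If the empty-vector patches also stain, suspect endogenous phosphatase or nonspecific antibody binding.
5. Demonstrate dose dependence with diluted culture supernatants, or with a weak secretor, whose staining may emerge at roughly 0.05–0.2% methanol. Shorter incubation or a repressing glucose plate might give her own strain some contrast, but either needs a pilot.
6. Choose the working dose from the response of the strain she will actually use. About 0.2–0.3% is a reasonable starting point for a weak secretor.
7. Check the apparent equality by Western blotting serial dilutions of supernatants from cultures of matched density.

Her present membranes establish neither equal expression nor a loss of regulation. They also do not predict liquid yields, or behavior on minimal media or plates with a repressing carbon source.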